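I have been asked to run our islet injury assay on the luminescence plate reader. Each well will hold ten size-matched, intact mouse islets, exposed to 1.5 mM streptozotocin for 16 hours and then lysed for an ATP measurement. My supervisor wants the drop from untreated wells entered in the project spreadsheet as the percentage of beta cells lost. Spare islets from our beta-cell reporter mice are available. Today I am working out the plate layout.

The usual calculation assigns the whole ATP drop to beta cells because they take up the drug through GLUT2, but the well sums every cell, and this dose probably kills nearly all of them. Selective killing is expected around 1 mM, only a little lower. A cytokine plate would have the same problem, since cytokines kill non-beta cells too.

So I need a calibration by cell type before the plate. I will treat 70–100 rested reporter islets apiece with vehicle or fresh drug at 0.5, 1.0 and 1.5 mM for 16 hours. Then I will combine dispersed islets with their supernatant and run flow cytometry with a bright dead-cell stain and recovery beads. Dead cells shed their label and get one common category.

For beta and non-beta cells separately, I will calculate (living cells/all cells, dead included) after treatment, divided by that fraction in vehicle. The plate gets a dose that lowers only the beta value, leaving the other near one. Evidence for these concentrations is slim, so my calibration takes precedence. Even then, I will label the spreadsheet column "whole-islet ATP".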